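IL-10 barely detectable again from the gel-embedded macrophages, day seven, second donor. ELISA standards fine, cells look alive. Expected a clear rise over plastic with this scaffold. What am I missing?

My best bet, if these are unstimulated, is that they need a trigger, since even M2-like macrophages release little IL-10 at rest. Give gel and plastic cultures 10 to 100 ng/mL LPS on day six and collect 18 to 24 hours later, alongside untreated wells.

Next, the gel may retain IL-10. Incubate a known spike overnight with and without cell-free gel. If recovery is poor beyond simple dilution, assay a gel digest, checking the spike survives digestion.

Otherwise, it may be too dilute. Match cells per total volume, aim for 0.5 to 1 million per mL, and avoid feeding just before collection.

If only plastic responds despite good spike recovery, check IL10 mRNA about four hours after LPS, plus CD163 and viability staining. The scaffold may simply not favour IL-10.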